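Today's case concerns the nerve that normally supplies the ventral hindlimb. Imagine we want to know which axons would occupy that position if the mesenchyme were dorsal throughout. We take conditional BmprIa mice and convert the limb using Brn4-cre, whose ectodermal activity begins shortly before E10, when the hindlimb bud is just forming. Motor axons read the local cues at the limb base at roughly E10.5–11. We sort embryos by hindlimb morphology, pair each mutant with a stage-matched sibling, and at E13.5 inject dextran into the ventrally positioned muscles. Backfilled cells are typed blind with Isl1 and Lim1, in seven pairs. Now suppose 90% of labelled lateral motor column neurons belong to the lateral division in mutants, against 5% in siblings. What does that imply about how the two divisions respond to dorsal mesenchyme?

We start with the siblings, where 95% of the neurons supplying ventral muscles are medial, as expected. In mutants, the same position is supplied almost entirely by lateral neurons, so the composition of the nerve has reversed.

Since Cre acts only about half a day to a day before the axons choose, we might wonder whether some ventral tissue survives at the limb base and steers them. But ventral mesenchyme admits medial axons and repels lateral ones. Any remnant would push the mutants towards the sibling pattern, so it might contribute to the remaining 10% of medial cells, but it could not produce a 90% lateral majority. The conversion has evidently taken effect in time to govern the choice.

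We conclude that the two divisions respond differently to the identity of the mesenchyme. Lateral axons enter dorsal mesenchyme even when it lies in a ventral position, whereas medial axons largely fail to innervate it, even when it occupies the site of their usual target.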